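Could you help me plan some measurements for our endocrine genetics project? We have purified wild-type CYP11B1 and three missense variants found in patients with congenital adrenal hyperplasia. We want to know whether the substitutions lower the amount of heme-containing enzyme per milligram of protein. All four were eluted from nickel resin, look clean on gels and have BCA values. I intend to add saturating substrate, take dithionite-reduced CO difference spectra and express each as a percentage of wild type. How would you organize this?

I would make the ferric spectrum your main measurement. Dithionite does not reduce all of CYP11B1, and saturating substrate does not cure this. Because only reduced heme binds CO, your percentages would mix enzyme content with ease of reduction, which may differ among variants.

1. Remove residual imidazole. Make two roughly 1 µM dilutions of each protein in 50 mM potassium phosphate at pH 7.4 with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Work at room temperature in 1 cm cuvettes.

2. Collect an absolute spectrum at every stage, using a blank with the same additions but no enzyme. A difference trace would conceal the unreduced material. Your starting peaks should lie near 417.5 nm, and one at 392 nm may mean bound detergent.

3. To one dilution, add 400 µM 11-deoxycorticosterone from a strong DMSO stock. Look for a full shift to about 392 nm, then check that extra steroid does nothing. Your stock in µM equals A393 × dilution / 0.096. Do not apply this formula to a variant that will not shift cleanly.

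4. To the other, add 5 mM Cymal-5 as a replacement for substrate. Follow with a few grains of fresh dithionite, save a scan, and bubble CO gently in the hood. Keep scanning until the 448 nm peak stops rising.

5. Inspect that spectrum for leftover ferric enzyme at 392 nm and inactive P420 at 420 nm. If conversion is complete, subtract the saved scan. Your stock in µM equals (ΔA450 − ΔA490) × dilution / 0.091.

6. Compare the two numbers for each protein. When reduction falls short or P420 develops, report the CO number as a lower limit and rely on step 3. Divide by your BCA concentration in mg/mL to get nmol/mg, using the same assay for proteins you compare.

Cymal-5 permits full conversion of wild type, but evidence for mutants is very thin and P420 can still form, so step 5 matters for every variant. The ferric calculation borrows a general P450 coefficient and may count inactive heme, so it does not establish function. If you later test activity, omit Cymal-5, since it could occupy the substrate site.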